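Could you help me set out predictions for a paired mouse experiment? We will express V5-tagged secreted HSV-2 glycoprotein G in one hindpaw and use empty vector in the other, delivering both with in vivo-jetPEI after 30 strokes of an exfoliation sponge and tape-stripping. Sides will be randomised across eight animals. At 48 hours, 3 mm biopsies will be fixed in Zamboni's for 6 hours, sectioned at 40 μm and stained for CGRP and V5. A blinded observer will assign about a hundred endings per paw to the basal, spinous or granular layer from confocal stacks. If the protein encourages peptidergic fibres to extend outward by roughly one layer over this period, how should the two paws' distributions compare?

CGRP marks peptidergic fibres, which enter the epidermis from below and normally end mostly in the spinous layer, with relatively few reaching the granular layer. Abrasion and tape-stripping open the cornified barrier so that jetPEI complexes can transfect keratinocytes, which then secrete the protein near those endings. This preparation can itself thicken the epidermis and provoke sprouting, but both paws receive it and sides are randomised, so it sets a shared baseline. One layer is roughly tens of micrometres, a plausible distance for an axon to grow in 48 hours.

The glycoprotein G paw should therefore show an outward shift, with a smaller fraction of endings in the basal layer and a larger fraction in the granular layer than the empty-vector paw. The spinous fraction will probably fall, although it gains endings from below as it loses them above. Expect the shift to be clearest near V5-positive cells.

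Calculate the granular fraction for each paw and compare the eight within-mouse differences, which should be predominantly positive for glycoprotein G minus vector.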